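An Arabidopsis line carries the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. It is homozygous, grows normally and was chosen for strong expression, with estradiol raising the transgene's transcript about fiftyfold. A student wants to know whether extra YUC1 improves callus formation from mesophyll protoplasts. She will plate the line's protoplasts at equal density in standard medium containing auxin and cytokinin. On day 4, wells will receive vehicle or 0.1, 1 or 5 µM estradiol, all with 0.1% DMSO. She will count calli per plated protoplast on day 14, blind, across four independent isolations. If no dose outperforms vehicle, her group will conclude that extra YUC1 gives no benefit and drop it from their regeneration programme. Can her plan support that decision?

If extra YUC1 gives no benefit, no estradiol dose should outperform vehicle. The decision depends on whether a real benefit could produce that result too.

Density and DMSO are matched, counting is blind, and four isolations allow preparation differences to be separated from treatment. Auxin in the medium might make YUC1 redundant, but that would be a relevant answer for a programme using this medium.

The baseline is less secure. Vehicle wells contain the same transgenic cells, so they represent no extra YUC1 only if the uninduced construct is effectively silent. XVE can leak depending on insertion site, and choosing a strong expresser may favour this. Fiftyfold induction is a ratio and does not show how basal expression compares with native YUC1. Normal growth argues against a large auxin excess in the plant, but does not exclude a small one that matters to isolated cells resuming division.

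Auxin responses also have an optimum. Leaky expression from plating onwards could already supply the benefit, with induction adding nothing or becoming inhibitory. For illustration, wild type might form calli at 1%, the uninduced line at 3% and the induced line at 3% or less. The group would then discard a threefold improvement. The three doses cannot reveal this, because all add to the same unmeasured baseline.

As written, the plan therefore cannot support dropping YUC1. She should include the parental wild type in each isolation, under the same vehicle and estradiol treatments, which also exposes any effect of estradiol itself. If the uninduced line beats wild type, YUC1 should stay under consideration, pending confirmation in an independent line. If the line shows no useful advantage with or without induction, dropping it from this protocol is justified.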